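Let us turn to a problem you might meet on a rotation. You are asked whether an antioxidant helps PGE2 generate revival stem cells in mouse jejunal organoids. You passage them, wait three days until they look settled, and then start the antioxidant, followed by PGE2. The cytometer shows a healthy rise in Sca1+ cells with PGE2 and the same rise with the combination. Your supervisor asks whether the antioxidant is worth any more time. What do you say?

The three-day wait is what an organoid biologist would ask about. Freshly plated fragments activate YAP, the driver of revival, on their own, and after about 72 hours that activity subsides. Imagine that your antioxidant acts like a doorstop. It can hold an open door, but it is useless once the door has shut. PGE2 can open the door itself, so it works early or late, and its success cannot tell you whether the doorstop had a chance.

So you say that you will repeat the experiment earlier. Give antioxidant or vehicle on Day 1, renew with or without PGE2 on Day 2, and analyze on Day 3. Controls of the same age take care of the passaging background. Subtract the antioxidant's effect without PGE2 from its effect with PGE2, and look for a positive difference across biological replicates. Include 500 µM melatonin as a reference enhancer.

The evidence here comes from a single compound, and other mechanisms may be indifferent to timing. Check yours by comparing equally long early and late exposures.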